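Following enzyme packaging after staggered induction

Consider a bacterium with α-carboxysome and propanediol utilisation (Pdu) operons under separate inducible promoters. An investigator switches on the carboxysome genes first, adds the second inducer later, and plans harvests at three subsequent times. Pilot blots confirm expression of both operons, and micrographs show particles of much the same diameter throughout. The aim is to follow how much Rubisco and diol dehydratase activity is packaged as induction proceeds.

Time courses normally use one extraction throughout. Here that could hide an entire population at every harvest, since either compartment's purification can recover its own enzyme with none detectable from the other. Each harvest must therefore be split before lysis and purified both ways. The mechanism is unexplained, so the recipes should be kept distinct and unaltered.

The carboxysome share is washed in TEMB, which contains 10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂ and 20 mM NaHCO₃. It is sonicated in TEMB with 10% CelLytic B and protease inhibitors for twelve cycles of 30 seconds on and 30 off. After clarification (12,000 × g, 10 minutes), particles are pelleted (47,000 × g, initially 30 minutes), resuspended in TEMB and separated on 10–50% sucrose (105,000 × g, 30 minutes). Immunoblotting should locate them around 40%.

The Pdu share is washed twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol. Cells from 400 mL are gently shaken for 50 minutes at room temperature in 25 mL of a 2:3 mixture of this buffer and B-PER II, containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Following the same clarification, particles are collected (20,000 × g, 20 minutes) and washed with buffer-detergent mixture. They are taken up in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol, then cleared three times (12,000 × g, one minute each).

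Every preparation receives both enzyme assays, blots for both shell families and electron microscopy. Missing activity is sought in the lysate and discarded material. Mixed shells with mostly separate cargoes are expected, but selective recovery cannot rule out doubly loaded particles, so intact cells also need two-colour imaging.

These expectations rest on one host and do not extend to other compartment families. Passing single-operon strains through both procedures establishes whether they hold locally.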